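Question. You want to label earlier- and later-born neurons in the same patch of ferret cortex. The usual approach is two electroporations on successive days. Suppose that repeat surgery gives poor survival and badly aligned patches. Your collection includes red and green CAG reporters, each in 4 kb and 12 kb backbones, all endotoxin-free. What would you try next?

Model answer. The available DNAs differ in length, and the target cells are arranged by age, with older ones farther from the ventricle. Because short molecules outrun long ones when driven through a matrix, a single delivery might reach two different depths, and hence two ages. Choosing equal backbones would forfeit that possibility.

In mouse cortex, the large plasmid marks later-born, superficial neurons and the small one additionally marks earlier, deeper ones, probably through differing penetration. Reasoning from dilution would assign the cohorts backwards. Whether ferret behaves likewise needs testing.

Try one electroporation with 4 kb green at 0.8 µg/µL and 12 kb red at 2.4 µg/µL, which are equimolar. Once migration ends, compare the depths of green-only and double-labelled somata within each animal, expecting overlapping bands at best. Confirm birth order with EdU. A true mobility offset should survive swapping the colours and vanish with equal backbones.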